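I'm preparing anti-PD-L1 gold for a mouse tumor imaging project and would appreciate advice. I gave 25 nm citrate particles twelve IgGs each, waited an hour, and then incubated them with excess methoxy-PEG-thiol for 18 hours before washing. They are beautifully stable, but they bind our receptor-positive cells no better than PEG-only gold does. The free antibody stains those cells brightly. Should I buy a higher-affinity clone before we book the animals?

First find out whether any antibody remains. IgG held only by adsorption can drop below detection after such a long thiol backfill and washing, even when it reached the gold first without filling the surface. A better clone could be lost just as easily. Published experience is mixed, so test this directly.

1. Modify some IgG overnight at 4 °C with 5 kDa orthopyridyl disulfide-PEG-succinimidyl valerate, at a linker-to-protein ratio of 2.5:1 in pH 8.6 HEPES-buffered saline. This sulfur attachment is the essential fix and should hold roughly half your input.
2. Load separate gold aliquots with modified and untreated IgG, near ten per particle, for two hours at 4 °C. Backfill and wash both identically.
3. Count particles by absorbance, then extract with DTT and SDS, heating to 95 °C for 15 minutes.
4. Spin out the gold and quantify protein on a fluorescently stained gel, with standards for both antibody forms. Copies per particle equal (grams of IgG / 150,000) / moles of particles.
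5. Repeat your cell comparison, and book animals once loading and specific binding are confirmed.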